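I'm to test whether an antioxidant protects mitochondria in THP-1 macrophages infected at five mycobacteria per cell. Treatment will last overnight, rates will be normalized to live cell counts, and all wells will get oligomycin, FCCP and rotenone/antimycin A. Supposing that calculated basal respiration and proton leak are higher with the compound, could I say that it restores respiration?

Better survival is the obvious alternative, but normalizing to live cells covers that. What bothers me is that the zero point gets set last, after I've provoked the cells. If provocation moves the zero, anything that softens the response will seem to increase the earlier signal.

With this much infection, FCCP followed by the inhibitors can drive the final rate beyond baseline, probably via an oxidative burst, dragging both calculated values down or below zero. I don't know whether our compound blunts that rise. If it does, I could report a rescue with no mitochondrial change at all.

So I need non-mitochondrial rates from matched wells that never see FCCP. Every condition, treated or untreated, infected or not, gets six standard wells and six with vehicle at the second injection, all on one plate. I'll average each condition's post-rotenone/antimycin A minima in the vehicle wells, and take that away from its last baseline and its oligomycin minimum. I'll claim restored respiration only if the increase survives this calculation.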